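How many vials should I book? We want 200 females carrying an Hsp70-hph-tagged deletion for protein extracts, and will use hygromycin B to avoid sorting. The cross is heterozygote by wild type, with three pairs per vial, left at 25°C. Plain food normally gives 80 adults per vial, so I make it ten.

Your arithmetic counts every carrier as protected, although its defence comes from an inducible gene running at idle. That can leave genuine carriers exposed, probably for want of enough product, so ten vials may fall well short.

Idling Hsp70 can be enough against G418, puromycin or blasticidin, but plan on heat shock for hph. The shortfall depends on the insertion too, so measure yours.

Pilot a dose series with vehicle and non-carrier controls, with and without 30 minutes at 37°C on days 1, 3, 5 and 7. Pick the lowest dose that removes all non-carriers with little carrier loss. Then multiply the heat-shocked vehicle yield by one quarter and by the fraction of carriers surviving the drug. If those were 60 adults and 0.9, you would expect 13.5 females per vial, and should book 15 vials plus spares, heated on the same schedule.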